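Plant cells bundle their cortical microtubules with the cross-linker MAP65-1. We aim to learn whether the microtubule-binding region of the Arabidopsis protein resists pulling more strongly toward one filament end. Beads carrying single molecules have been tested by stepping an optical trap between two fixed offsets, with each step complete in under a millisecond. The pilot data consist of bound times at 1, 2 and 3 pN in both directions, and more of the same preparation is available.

The primary analysis will use new slow-ramp measurements. Sudden steps may alter a bond and make it appear directional, so the pilot lifetimes alone cannot answer the question, however many we collect.

**Acquisition.** With the trap fixed at 0.025 pN/nm, the stage will travel alternately each way at 225 nm/s, giving about 5.6 pN/s. Only attachments starting at zero force will count.

**Estimation.** Linear fits to each event's last 200 ms will supply the loading rate r(F). Each direction's release rate will be k(F) = r(F)p(F)/S(F), where p is rupture-force density and S is the fraction surviving to F. We will report bootstrap intervals and a Kolmogorov–Smirnov comparison of rupture forces.

**Controls.** We will verify the fragment's folding, confirm asymmetry with nucleotide-free dynein motor domains, and compare low-force rates with unloaded fluorescence lifetimes.

**Interpretation.** Step-induced asymmetry is known from a single dynein fragment and its mechanism is unsettled, so we will check by overlaying both protocols for each direction. Agreement will validate the pilot data. Disagreement will be reported as protocol dependence and investigated with varied rise times.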